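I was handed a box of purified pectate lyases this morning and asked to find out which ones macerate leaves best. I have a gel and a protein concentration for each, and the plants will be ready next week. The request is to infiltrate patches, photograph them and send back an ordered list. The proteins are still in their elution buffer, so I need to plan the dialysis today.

One big beaker would be easiest, but what pH would I pick? Some of these enzymes prefer acid and others alkali. One that collapses tissue in hours at its optimum might do almost nothing in a week at neutrality. My choice of beaker could pick the winner, so I need activity curves before I dialyze anything.

I'll make 50 mM acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10, with overlaps to reveal effects of the buffer itself. Each reaction gets 10 µL of desalted enzyme and 190 µL of buffer with 0.2% polygalacturonate and 0.1 mM calcium chloride. I'll read at 235 nm against matching blanks. Dividing the slope per minute by 4.6 and by the path in centimeters gives me µmol of product per mL per minute.

Then each protein gets its own beaker at its peak pH, or the closest pH it survives. Phosphate is out, since it would precipitate my calcium. Afterward I'll spin the samples and measure concentration and activity again. I'll bring them all to 0.4 mg/mL with equal calcium, and dilute if the responses max out.

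Could the buffers hurt the plants? Possibly, so each patch needs a neighbor containing only its final dialysate. If that neighbor suffers, I'll use weaker buffer or a milder pH. I also want inactivated protein, preferably a catalytically dead variant, to tie the damage to catalysis.

I'll look after five hours, then daily for up to a week, comparing each patch with its neighbor and logging softening apart from dry necrosis. Anything feeble gets another activity assay before I drop it.

My list will give a pH with every position. I should ask whether the eventual application has a fixed pH, because that would need its own comparison on the real material. If the curves turn out alike, one beaker will do after all. And since this reasoning rests on little direct evidence, I'll add patches in a common buffer and see the difference myself.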